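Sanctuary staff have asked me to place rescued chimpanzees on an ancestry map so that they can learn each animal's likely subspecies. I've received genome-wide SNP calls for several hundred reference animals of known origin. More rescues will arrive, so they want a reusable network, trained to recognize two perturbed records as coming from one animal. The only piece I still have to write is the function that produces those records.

I'll flip alleles first, silently, at a rate redrawn for every record from a flat distribution between 0 and 0.99. Affected homozygous calls turn heterozygous, and affected heterozygous calls gain or lose a copy with equal probability. Some masking can follow.

Simply marking calls as missing would look more respectable biologically, but I'd risk something like four wrong assignments for every one made with flipping, and turning up the missingness wouldn't close the gap. That ratio may not carry over to chimpanzees, so I'll test both on references the network never sees.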